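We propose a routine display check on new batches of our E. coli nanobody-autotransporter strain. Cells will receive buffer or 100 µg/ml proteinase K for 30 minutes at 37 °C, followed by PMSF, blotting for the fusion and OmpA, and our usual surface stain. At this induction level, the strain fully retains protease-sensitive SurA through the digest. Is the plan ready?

Reading location from loss invites the objection that a digest can reach past its target while a resistant control stays unchanged. With difficult fusions, OmpA can look almost untouched as nearly half the soluble periplasmic protein disappears, so internal fusion is mistaken for displayed fusion.

That error requires protease to get into the periplasm. Full retention of SurA, with this very construct, induction and digest, shows that it does not do so appreciably. Clear fusion loss therefore already exceeds the internal background. I recommend running the plan as written, comparing digested with mock signal and reading the loss as exposure alongside the stain.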